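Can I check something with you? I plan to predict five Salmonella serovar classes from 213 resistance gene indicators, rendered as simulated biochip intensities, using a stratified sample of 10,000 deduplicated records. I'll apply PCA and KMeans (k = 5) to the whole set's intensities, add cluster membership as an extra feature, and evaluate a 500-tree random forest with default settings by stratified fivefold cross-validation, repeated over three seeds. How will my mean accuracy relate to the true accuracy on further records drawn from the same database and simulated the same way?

Cross-validation was built for samples that are exchangeable with the cases to be predicted, and it assumes that held-out answers play no part in training. Your records are worth checking against both conditions.

The step that stands out is fitting PCA and KMeans to everything, which lets validation records influence a training feature. To inflate accuracy appreciably, that influence would have to give those records an advantage that new ones lack. However, neither method sees serovar labels, and components and five centroids estimated from 10,000 records should be very similar to those from 8,000. KMeans might settle on a different partition, but it would not be choosing it for agreement with the labels. The forest also already has the intensities from which membership is derived. My rough expectation is an effect of a few tenths of a percentage point at most, in either direction. Fitting both steps within folds is tidier, but should barely change the number.

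Salmonella also differs from textbook independent material in being clonal, so close relatives will straddle folds even after deduplication. That could make your estimate substantially optimistic for new lineages or another surveillance system. Further records drawn from the same database will have relatives in your training set at about the same rate, though, so this resemblance is legitimately part of the accuracy you are asking about.

Your mean accuracy should therefore be a close, nearly unbiased estimate of the true accuracy, for further records with the same deduplication and class proportions, assigned through the fitted PCA and centroids. It may be slightly pessimistic, because each fold trains on 8,000 records and the final model on 10,000. Expect agreement within roughly one percentage point, since the sampling standard error is about 0.3–0.5 points. The spread across your three seeds will understate that uncertainty because they reuse the same records.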